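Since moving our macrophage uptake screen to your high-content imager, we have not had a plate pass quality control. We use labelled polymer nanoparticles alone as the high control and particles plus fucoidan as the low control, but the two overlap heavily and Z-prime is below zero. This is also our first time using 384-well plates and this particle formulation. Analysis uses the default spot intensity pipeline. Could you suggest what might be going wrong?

The likeliest problem is that the spot pipeline is counting particles stuck to the plate or cell surface, although fucoidan may also simply not block this formulation. Start by viewing control images with the analysis masks overlaid, then check these in order:

1. Spots outside cells, or in cell-free wells, indicate sticking or aggregation. Check particle size in medium, lower the dose and restrict measurement to a slightly eroded whole-cell mask.

2. Missed or merged spots indicate unsuitable settings. Check focus and saturation, then reanalyse using background-subtracted integrated intensity per cell.

3. If both controls show similar intracellular signal, blocking may be weak. Preincubate with fucoidan for 30 minutes at 10 to 300 µg/mL, keep it present and limit uptake to an hour. Test particle-free filtrate for leached dye. If you go higher, watch for a rise in signal: saturating fucoidan can increase uptake of bare PEGylated polymersomes in serum-free RAW 264.7 cells, though your system may differ.

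4. Uneven cell counts or edge patterns point to 384-well handling. Wash gently with a residual volume, fill outer wells with buffer and image several hundred cells per well.

One plate can separate these: run the old and new formulations with and without fucoidan, include cell-free wells, and check matching samples with your previous readout. Separation only by the old readout implicates imaging, while failure of only the new particles implicates the formulation. In that case, try cytochalasin D as the low control, or particle-free wells for plate quality alone.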